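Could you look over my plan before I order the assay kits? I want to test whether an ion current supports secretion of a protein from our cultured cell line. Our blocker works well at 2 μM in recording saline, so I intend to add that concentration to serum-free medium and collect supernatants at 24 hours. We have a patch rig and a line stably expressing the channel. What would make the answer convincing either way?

The most valuable addition is to measure block in your incubated assay medium before fixing the dose. A concentration that works in saline can lose much of its effect within minutes in medium. Neither omitting serum nor adding the drug fresh guarantees protection, so your plan risks a false negative.

1. Prepare a series from your saline dose upward, such as 2, 6, 20 and 60 μM, as solubility allows. Keep the solvent concentration equal throughout.

2. Make each concentration in fresh saline, in assay medium incubated for 15 minutes at culture temperature, and in medium incubated with your cells for 24 hours. Prepare matching drug-free solutions.

3. Apply these to your stable line under voltage clamp. Calculate percentage block as 100 × (1 − current with drug / current without drug), using the matching control.

4. Compare the preparations. Loss at 15 minutes suggests a rapid effect of the medium, while further loss by 24 hours suggests degradation or depletion. Neither pattern establishes a mechanism.

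5. Run the secretion assay over a series reaching a dose that still blocks strongly at 24 hours. Normalize to cell counts, and check whether secretion follows the block measured in medium.

6. Test specificity, because higher doses can inhibit related channels. Treat a line that lacks your target but expresses its relatives, including at the top dose. Its secretion should stay unchanged. Also try a second blocker, and measure another secreted product to detect general suppression.

7. Count unchanged secretion as evidence against a role for the current only if you verified strong block under assay conditions. Otherwise, report it as inconclusive.

Evidence for this loss of potency is limited and cannot predict how your drug and medium will behave. If 2 μM still blocks strongly after the full incubation, you have no need to go higher.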